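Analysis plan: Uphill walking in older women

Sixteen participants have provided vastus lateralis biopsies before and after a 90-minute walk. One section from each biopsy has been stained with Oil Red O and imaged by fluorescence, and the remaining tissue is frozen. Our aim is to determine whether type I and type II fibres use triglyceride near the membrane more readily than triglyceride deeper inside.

Regional conclusions will rest on new sections stained with BODIPY 493/503. Oil Red O overrepresents the periphery and can conceal central depletion, so it could appear to support our hypothesis in every participant even if use were uniform. Existing images will serve only for whole-fibre trends and comparison between dyes.

Each participant's fixed sections will share a slide. After laminin and fibre-type labelling, they will receive BODIPY for 20 minutes in darkness and be imaged within a day at 488 nm excitation, with the emission window reported.

We will sample at least 13 fibres per type per biopsy. Content will equal 100 × stained area / region area, under uniform thresholds, for a 2 µm outer band and the remaining interior. We will repeat this at 5 µm.

The primary test will be the region-by-time interaction, accounting for repeated measurements within participants. Changes must also exceed variation between serial sections. Because support for BODIPY comes from limited work in lean men, we will check any regional preference by electron microscopy where suitably fixed tissue permits.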